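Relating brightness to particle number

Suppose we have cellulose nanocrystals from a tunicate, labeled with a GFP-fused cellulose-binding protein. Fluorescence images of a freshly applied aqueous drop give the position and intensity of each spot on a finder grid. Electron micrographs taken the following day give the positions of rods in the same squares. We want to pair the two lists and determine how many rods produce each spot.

Let crystal i lie at x(i) during fluorescence imaging. Its position in TEM is

y(i) = T[x(i)] + d(i) + e(i),

where T converts between microscope coordinates, d is movement during drying, and e is localization error.

Landmarks or fiducial beads determine T, which all crystals share. Evaporating water, however, pulls each crystal differently and gathers them into clumps. Once d approaches the spacing between neighbors, pairing becomes ambiguous even with perfect knowledge of T.

We must therefore make d small physically. Drying before both images does so, but sacrifices much of the GFP signal. We need a medium that immobilizes separated crystals, preserves fluorescence and allows TEM contrast. About 1% gelatin meets these requirements.

Equal masses of 2% gelatin and 0.002 mg/mL crystals give that concentration. Heat the mixture at 45 °C for 15 minutes, cool to room temperature, settle 5 µL on the grid for 2 minutes, and blot. Record fluorescence promptly, then dry for TEM. Rewetting could reintroduce d, so omit washes and stains.

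Support is limited to a little work on bacterial cellulose. For tunicate crystals, check that the residuals y − T[x] are much smaller than neighbor spacings before counting rods.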